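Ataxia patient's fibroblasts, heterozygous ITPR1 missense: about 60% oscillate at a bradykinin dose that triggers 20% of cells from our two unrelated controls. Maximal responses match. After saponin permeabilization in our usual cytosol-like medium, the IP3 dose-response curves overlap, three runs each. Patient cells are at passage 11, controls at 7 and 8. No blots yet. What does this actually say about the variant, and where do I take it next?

It says little about the variant yet. This line is more sensitive to bradykinin, but its IP3 sensitivity looks normal in your medium. My best bet is a difference between lines upstream of the IP3 receptor, since B2 receptor signaling varies with donor and passage. Matching maxima don't exclude that.

A real effect could still be hidden, because permeabilization removes soluble regulators, buffering blunts calcium feedback, and wild-type subunits and other isoforms dilute the mutant.

I'd proceed in this order:

- Repeat full bradykinin curves at matched passage and confluence, adding more controls and a second agonist such as histamine. A shift confined to bradykinin points upstream.
- Blot all three IP3R isoforms, measure BDKRB2 by qPCR, and confirm the mutant allele is expressed. Compare stores using ionomycin in calcium-free medium.
- Uncage graded amounts of IP3 in intact cells, which is your most discriminating experiment. Equal responses suggest altered IP3 production, while a persistent difference suggests receptor regulation or calcium handling. In that case, repeat the permeabilized assay at several calcium and ATP concentrations.

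To attribute anything to the variant, correct it in patient cells or compare it with wild type in IP3R-null HEK cells, alone and coexpressed. Most characterized ITPR1 ataxia variants reduce function, so a gain-of-function claim particularly needs that evidence.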